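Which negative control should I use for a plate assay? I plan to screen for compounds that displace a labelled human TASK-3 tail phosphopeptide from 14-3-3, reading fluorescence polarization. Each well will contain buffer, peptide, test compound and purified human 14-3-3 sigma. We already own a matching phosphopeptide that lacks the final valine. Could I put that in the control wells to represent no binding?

Yes, you can. That deletion misleads people when other 14-3-3 isoforms are present. Although it removes most surface expression in cells and impairs phosphorylation, its phosphopeptide binds those isoforms only severalfold to roughly twentyfold more weakly than the parent does, mostly at low micromolar concentrations. Your wells contain only sigma, the one isoform for which the deletion makes binding too weak to measure. Calling it a nonbinder is therefore correct in your assay. Put it in the control wells at the same concentration as the parent peptide and run the screen.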